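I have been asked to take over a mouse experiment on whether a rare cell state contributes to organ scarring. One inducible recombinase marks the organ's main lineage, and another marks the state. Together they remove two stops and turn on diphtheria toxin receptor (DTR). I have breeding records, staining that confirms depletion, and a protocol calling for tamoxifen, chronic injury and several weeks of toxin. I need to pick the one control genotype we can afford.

My instinct is to keep the state driver, since its knock-in could affect the biology. But what does each driver do alone? The lineage driver strips one stop from most of the organ. Unwanted killing is roughly population size × fraction recombined × probability of lethal leak, so even rare read-through of the remaining stop could cause scarring over weeks. A control lacking that driver would be spared, and I would underestimate any benefit of ablation.

I will therefore use littermates with the lineage driver and DTR, on exactly the same tamoxifen, toxin and injury schedule. They need both drugs for the background to show. My write-up must acknowledge the unmatched state knock-in and recombinase.

Support for this mechanism is slim, so I will check it in uninjured, tamoxifen-treated mice of that genotype, comparing cell death, injury markers and collagen with and without toxin. I will then use the shortest effective course and look for scars in unexpected regions. If background rivals the effect I expect, we need another system.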